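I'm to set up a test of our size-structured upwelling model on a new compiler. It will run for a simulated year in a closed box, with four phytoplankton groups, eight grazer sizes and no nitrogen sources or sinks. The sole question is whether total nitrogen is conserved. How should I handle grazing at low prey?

Untracked boundary fluxes would normally be my first worry, but a closed box has none.

The easy choice is one feeding threshold throughout, which gives the same sanctuary to competitors of unequal strength. That probably favors the best nutrient scavengers, and in these models it can make tiny cells dominant and diatoms rarest while chlorophyll looks fine.

To mislead me, though, it needs an answer that depends on who holds the biomass. Grazing only moves nitrogen between pools. Cyanobacteria may well take over my box, and correct code must still return the starting total.

I'll use an ordinary shared threshold of 0.5 mmol C/m³, sum the living, detrital and dissolved nitrogen daily, and check that any drift stays within numerical tolerance.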